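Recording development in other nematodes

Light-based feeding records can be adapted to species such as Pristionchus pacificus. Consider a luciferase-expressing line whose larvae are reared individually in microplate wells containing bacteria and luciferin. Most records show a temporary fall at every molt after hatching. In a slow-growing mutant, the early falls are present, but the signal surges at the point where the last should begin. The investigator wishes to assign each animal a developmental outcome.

Retrieve the surging animals from their wells and inspect their heads before scoring them as burst or dead. A surge that replaces a fall can reflect pharyngeal cuticle that failed to detach. Using differential interference contrast, look for old cuticle held at the mouth, check the vulva for extrusion, and compare mutants with ordinary records. Plate-reared animals cannot substitute, because the defect may require liquid culture. Count confirmed cases as attempted molts. The association rests on endpoint observations in one C. elegans genotype, so it needs this anatomical confirmation in Pristionchus.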